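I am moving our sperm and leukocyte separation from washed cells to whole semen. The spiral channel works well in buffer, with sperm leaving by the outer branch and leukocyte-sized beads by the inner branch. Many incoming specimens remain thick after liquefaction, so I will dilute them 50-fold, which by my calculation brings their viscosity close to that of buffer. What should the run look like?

Plan on four passes at your existing flow rate, reloading the outer output and discarding the inner. Despite dilution, thick semen can initially send most large beads outward while sperm focus normally. Surviving gel-like material is the suspected cause, and your viscosity calculation would miss it. The first one or two passes mainly condition the fluid, and later ones purify. Count beads and sperm every time, watch for beads returning to the inner wall, and stop at your purity target. If they never return, prewash or dilute further. Evidence is limited, so confirm with real leukocytes.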